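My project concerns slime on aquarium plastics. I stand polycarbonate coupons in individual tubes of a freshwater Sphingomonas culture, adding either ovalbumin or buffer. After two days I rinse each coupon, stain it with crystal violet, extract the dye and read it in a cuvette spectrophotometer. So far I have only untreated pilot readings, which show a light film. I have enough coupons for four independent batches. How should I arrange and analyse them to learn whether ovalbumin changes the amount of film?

The most important choice is to use one protein-free blank for both sets of cultures. Protein can cause more staining on a sterile surface than it does when bacteria are present, so correcting treated coupons with ovalbumin-only coupons could create a false reduction. How commonly this happens across proteins and plastics is unknown, and these steps let you check yours.

1. In every batch, prepare replicate coupons in culture with ovalbumin (Cp), culture with buffer (Cb), sterile medium with ovalbumin (Sp) and sterile medium with buffer (Sb). Incubate, rinse, stain and extract them identically.

2. Average each group within its batch and plot the unadjusted absorbances.

3. Verify that Cb is clearly above Sb. Otherwise the film is too sparse to show inhibition.

4. Express the cultures as Cp − Sb and Cb − Sb. Their difference is D = Cp − Cb. Estimate its mean and confidence interval from the four batch values.

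5. Calculate I = Sp − Sb and report it on its own as protein interference.

6. Compare Sp with Cp. If Sp is clearly higher, it cannot be the background of the treated coupons, so neither subtract it nor clip negative results to zero. Finding it lower does not establish that the backgrounds match.

7. Work out how much the blank matters. If a fraction f of the interference remains in culture, the real effect is D − fI. Taking f between zero and one gives a range from D − I to D, before sampling error.

8. Interpret D. A value near zero means no detectable change in staining, a positive value below I could be an artefact, and a clearly negative value cannot come from extra retained dye.

Keep spare unstained coupons for microscopy or viable counts in case the answer is ambiguous. Separate blanks become appropriate if you demonstrate equal background with and without cells.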